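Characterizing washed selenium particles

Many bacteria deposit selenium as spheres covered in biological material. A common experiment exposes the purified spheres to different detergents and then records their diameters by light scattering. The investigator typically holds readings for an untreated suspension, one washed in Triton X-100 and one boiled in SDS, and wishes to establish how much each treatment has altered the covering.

Diameter cannot rank cap removal. Triton leaves more of the lipid-rich cap than boiling SDS does, yet may produce greater aggregation. Conversely, particles can lose most of their protein in SDS without significantly changing size. They can also enlarge progressively as cap is lost. This unexplained inconsistency occurs even within a strain.

Composition and dispersion therefore require independent measurements.

1. Treat portions of three independent batches with 2% Triton (27°C, 20 minutes) or 10% SDS (100°C, 30 minutes), retaining untreated controls. Add SDS portions boiled for 0 and 10 minutes to detect stepwise growth.
2. Wash all portions twice in water, keeping supernatants apart for assay.
3. Determine particle-bound lipid, protein and carbohydrate in triplicate per milligram of dry particles. Fractional loss equals 1 − treated/untreated.
4. Record diameter, polydispersity and zeta potential in water.
5. Survey several electron microscope fields for clusters, giving these priority when polydispersity is high.

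Because laboratories obtain mixed results, confirm the ranking for each preparation. It should not be extended to rods or chemically capped particles.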